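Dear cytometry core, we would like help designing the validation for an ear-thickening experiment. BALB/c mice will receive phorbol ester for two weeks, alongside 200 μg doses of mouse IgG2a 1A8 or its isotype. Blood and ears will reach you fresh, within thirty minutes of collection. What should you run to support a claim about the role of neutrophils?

Neutrophils dying in transit can mimic depletion, but your delivery time makes that unlikely.

We would pay more attention to the fact that your claim concerns one lineage while your treatment acts on a whole animal. Untargeted cells may become more numerous, and simply showing that they survived overlooks whatever extra work they do. In your experiment, added monocytes could maintain swelling and make neutrophils seem dispensable, or cause a difference of their own.

Your antibody format can wipe out neutrophils while increasing monocytes in the circulation and inflamed skin. The reason hasn't been established, and the evidence is limited, so we should test for movement in either direction in your strain.

We suggest a viability dye, CD45, CD11b, Ly6C, Siglec-F and CD115, plus counting beads. Ly6G will be occupied by your antibody. Send blood before the first dose, a day after each dose and just before each redose, then ears at termination. We will return both populations per microliter and per ear, as ratios to control with confidence intervals.

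Please reserve mice for a repeat with rat 1A8 and a rat isotype in case monocytes rise. That antibody is less efficient, and we would need to confirm both adequate depletion and stable monocytes before you interpret the swelling.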